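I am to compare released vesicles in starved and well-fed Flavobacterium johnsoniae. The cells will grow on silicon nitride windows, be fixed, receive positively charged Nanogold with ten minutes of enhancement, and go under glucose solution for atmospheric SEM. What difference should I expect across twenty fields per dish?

One label has to serve for large objects and tiny ones. A method adequate for strong signals can leave weak ones at background, where they pass for nothing. Reporter mouse lungs stain strongly after endotoxin yet can stay blank when inflamed by carbon particles, probably for lack of sensitivity.

My cells should look splendid while the vesicles stay indistinct, probably because they carry too little metal. I expect low counts on both diets, and could wrongly decide that starvation does nothing.

Counting needs a membrane counterstain after the gold. In the hood, washing between steps, I'll use 2% osmium tetroxide with 1.5% ferricyanide for 20 minutes, 1% thiocarbohydrazide for 20, 2% osmium for 30, 2% uranyl acetate overnight at 4 °C, and 0.4% lead citrate for two minutes.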